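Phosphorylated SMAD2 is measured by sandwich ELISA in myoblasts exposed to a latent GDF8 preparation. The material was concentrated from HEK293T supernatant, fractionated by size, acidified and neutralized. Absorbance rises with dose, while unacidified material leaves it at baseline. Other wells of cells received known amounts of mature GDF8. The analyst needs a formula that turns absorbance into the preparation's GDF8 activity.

Direct interpolation would credit GDF8 with any host activity that acid uncovers, since both can be initially silent and then dose-dependent.

Let f be the calibration curve and d the dilution factor. Assuming additivity, absorbance is A = f((ligand + background)/d). With 100 nM GASP1, verified to silence comparable GDF8 standard, it becomes A′ = f(background/d). Inverting below saturation gives

ligand equivalents = d[f⁻¹(A) − f⁻¹(A′)].

An identically purified, acidified empty-vector preparation should reproduce A′. Then bypass acid: cells expressing the activating protease TLL2 should give a GASP1-sensitive response to the latent preparation, with mock near baseline.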